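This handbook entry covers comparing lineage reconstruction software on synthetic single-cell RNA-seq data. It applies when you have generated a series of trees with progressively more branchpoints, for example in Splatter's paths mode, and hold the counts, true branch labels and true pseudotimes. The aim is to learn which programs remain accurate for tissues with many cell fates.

It is customary to blame falling scores on the software, but the simulation may also degrade. Larger Splatter trees increasingly place non-adjacent segments together, which handicaps programs unevenly.

1. Measure overlap first, as the proportion of nearest-neighbour edges connecting branches without a shared branchpoint. Confirm it on plots coloured by true branch, because this measure is unvalidated.
2. Compare normalized expression with each embedding, and vary the dimensions retained, because projection can itself create overlap.
3. Plot overlap against branchpoint count, and accuracy against overlap within each count, to separate their effects.
4. Rank programs only at levels where overlap is rare, since those data match their labels. Report other levels separately.
5. Repeat these checks and rankings with a differently designed simulator to expose simulator-specific advantages. Fix cells per branch so that sampling density stays comparable.
6. Score branches by normalized mutual information, which penalizes splits and merges. Score ordering along the longest true trajectory, since parallel branches are not comparable.
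7. Recommend only programs whose advantage holds on well-separated trees across simulators.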